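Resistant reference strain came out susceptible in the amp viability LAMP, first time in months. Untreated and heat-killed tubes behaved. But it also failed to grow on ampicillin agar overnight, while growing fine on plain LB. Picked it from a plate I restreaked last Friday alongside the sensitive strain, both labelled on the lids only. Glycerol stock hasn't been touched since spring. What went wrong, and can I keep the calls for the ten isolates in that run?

You most likely picked the sensitive strain, because the lids were swapped or mislabelled on Friday. The LAMP and the ampicillin agar agree that the culture was susceptible, and your other controls behaved, so the assay appears to have worked. The other possibility is loss of a resistance plasmid, if that is how your strain carries it and you restreaked without ampicillin.

To tell which, patch several colonies from both Friday plates onto ampicillin agar and plain LB. If the supposedly sensitive strain grows on ampicillin, they were swapped. If neither does, you either streaked the sensitive strain twice or lost the plasmid. Whichever it is, streak the resistant strain from glycerol onto ampicillin today, scraping it while frozen, and refresh the sensitive one on LB. Sitting at -80°C since spring should have done no harm. Label the bases this time.

Treat the ten calls as provisional. They are probably right, but the run had no valid resistant control to show that resistant cells kept their signal through the ampicillin step, which matters most for the susceptible calls. Spot all ten onto ampicillin agar and LB alongside the fresh references, and keep the calls that agree, noting the control failure. Repeat the LAMP for any that disagree, or for all ten if they are for formal reporting or assay validation.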